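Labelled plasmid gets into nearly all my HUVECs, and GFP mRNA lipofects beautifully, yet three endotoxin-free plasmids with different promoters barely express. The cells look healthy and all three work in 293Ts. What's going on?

The likeliest cause is innate DNA sensing. HUVECs have an active cGAS-STING pathway, which 293Ts lack. It signals through TBK1 and IKKε to an interferon response that can suppress expression without obvious toxicity, and endotoxin-free DNA still triggers it. Three failed promoters make promoter choice an unlikely explanation.

The other good candidate is poor nuclear entry. mRNA only needs the cytoplasm, whereas lipofected DNA depends largely on nuclear envelope breakdown at mitosis, and HUVECs divide much less than 293Ts, especially when confluent. Labelled plasmid also looks convincing even when most is stuck in endosomes.

To separate these, lipofect sparse, dividing cells and confluent cells, each with and without the TBK1/IKKε inhibitor MRT67307. Use about 100 ng of DNA per 40,000 cells and add 5 µM inhibitor just before the complexes. Rinse at 4 hours and replenish it, since brief treatment is ineffective, then wash it out at 24 hours and assay at 48. Your HUVECs may need the dose titrated. Better expression in dividing cells points to nuclear entry, while rescue by the inhibitor points to sensing. IFIT1 or CXCL10 qPCR at 6 to 8 hours, against a reagent-only control, will show whether sensing is active.

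If the inhibitor works, keep using it, but verify recovery before studying inflammation, autophagy or metabolism. Otherwise, nucleofect about 500,000 early-passage cells with 2 µg of plasmid, which depends less on division, or try lipid at 50 to 70% confluence in heparin-free medium.

If a few days of expression is enough, simply make your construct as capped, polyadenylated, modified mRNA, since that route already works. For lasting expression, use lentivirus.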